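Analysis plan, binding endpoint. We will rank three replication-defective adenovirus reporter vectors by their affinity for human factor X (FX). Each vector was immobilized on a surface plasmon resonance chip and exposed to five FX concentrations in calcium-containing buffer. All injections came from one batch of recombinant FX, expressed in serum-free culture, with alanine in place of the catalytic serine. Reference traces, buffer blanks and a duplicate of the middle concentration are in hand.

The alanine substitution leaves this FX without a working active site, even if some of it becomes cleaved to the activated form. That settles whether the stock needed pretreatment. FX purified from plasma can carry active factor Xa, which reportedly disturbs measurements on some adenovirus types while sparing others. Such material calls for the covalent inhibitor GGACK, at 125 µM for 30 minutes on ice, followed by dialysis. Our batch has no source of active Xa, so the existing traces will be analyzed in the standard way.

We will subtract the reference and blank responses, then fit all five concentrations globally to a 1:1 model for each vector. The dissociation constant will be calculated as KD = koff/kon, with the lowest value indicating the tightest binding. Duplicate injections must overlay, and dissociation must be long enough to show measurable decay. Where the model fails, we will withhold constants and examine aggregation and mass transport. The ranking will describe whole particles, since assigning differences to hexon requires hexon-specific controls.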